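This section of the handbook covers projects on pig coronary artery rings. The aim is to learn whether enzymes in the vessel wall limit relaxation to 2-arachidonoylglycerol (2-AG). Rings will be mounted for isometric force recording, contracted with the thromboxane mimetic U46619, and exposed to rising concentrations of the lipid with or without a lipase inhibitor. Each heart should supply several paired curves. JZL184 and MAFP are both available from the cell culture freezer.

1. Start with 300 nM JZL184 or 30 nM MAFP. Either enhances 2-AG relaxation in phenylephrine-contracted rat mesenteric arteries, where larger amounts may cause relaxation themselves. The 1–10 µM used on cells therefore risks false potentiation or too little remaining contraction.
2. Contract a few pairs of rings, then give one of each pair inhibitor alone and the other matched vehicle. Pig coronaries and U46619 need their own check, because the rat concentrations are only a starting point here.
3. Follow force for 40 minutes plus the length of a full curve, since a slow decline could otherwise be attributed to 2-AG.
4. Reduce the concentration and retest if the treated rings lose more tone. Accept it when both hold equally well, as this excludes the confound at that concentration.
5. Incubate fresh rings for 40 minutes, then add 2-AG cumulatively from 1 nM to 10 µM. Include anandamide curves to judge specificity.
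6. Compare areas under the inhibitor and vehicle curves within each heart, so that differences between animals do not obscure the effect.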